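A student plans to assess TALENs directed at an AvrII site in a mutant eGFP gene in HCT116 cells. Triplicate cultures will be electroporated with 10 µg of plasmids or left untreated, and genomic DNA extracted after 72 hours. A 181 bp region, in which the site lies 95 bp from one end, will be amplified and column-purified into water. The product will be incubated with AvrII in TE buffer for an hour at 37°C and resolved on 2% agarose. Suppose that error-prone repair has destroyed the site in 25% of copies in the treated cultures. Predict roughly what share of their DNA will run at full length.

The digest is set up in TE, which contains no magnesium. AvrII needs Mg²⁺ to cleave DNA, and a product column-purified into water brings almost none with it. Any trace left over will be bound by the EDTA, typically 1 mM. Could DNA then remain uncut for reasons unrelated to mutation? Here it will, because the enzyme is inactive whether or not its site is intact.

Essentially 100% of the DNA from the treated cultures will therefore run at full length, about 181 bp. The untreated samples will look the same, which reveals a failed digest and means that the gel says nothing about TALEN activity.

The student should repeat the digestion in the supplier's recommended buffer, containing about 10 mM magnesium, and confirm that the untreated product is cut completely. Intact sites will then give 95 and 86 bp fragments, probably seen as one band on 2% agarose. Roughly 25% of the treated DNA should remain near full length, or somewhat more if mutant and intact strands form resistant heteroduplexes during late PCR cycles.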